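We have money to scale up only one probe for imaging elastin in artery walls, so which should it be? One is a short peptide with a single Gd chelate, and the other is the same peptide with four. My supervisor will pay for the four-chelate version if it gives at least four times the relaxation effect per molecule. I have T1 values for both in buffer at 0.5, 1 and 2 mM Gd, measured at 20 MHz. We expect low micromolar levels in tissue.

Get each probe's relaxivity at high dilution before you take the ratio, and do it by calculating r1 tube by tube over a roughly hundredfold range. Your present samples are far above tissue levels. A peptide with one chelate may self-associate there and tumble slowly enough to look about twice as effective as it is when dilute. If the four-chelate version stays dispersed, dividing the fitted slopes would erase about half its advantage, which could easily flip your decision.

Here is how I would settle it.

1. Start from stocks with measured Gd content and make both probes up at approximately 0.02, 0.05, 0.1, 0.25, 0.5, 1, 1.5 and 2.5 mM Gd, as far as solubility permits. Keep buffer and temperature identical.
2. Run several blanks and several copies of the weakest dilutions. Rate errors of 1% turn into something like 5% in r1 at 0.02 mM, and an offset in the blank can mimic a concentration effect.
3. For each tube, take r1 = (1/T1 − 1/T1,blank)/[Gd], with T1 in seconds and [Gd] in mM.
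4. Chart the results with error bars against log [Gd]. A probe with a horizontal trace can keep its ordinary slope. For one that trends upward, use the flat stretch at the dilute end. If it never flattens, regard the lowest dependable value as a likely maximum for tissue concentrations of the free probe.
5. Calculate the advantage per molecule as 4 × r1(four-chelate)/r1(single-chelate), using those dilute values. Give your supervisor the ratio, its uncertainty, both curves and the concentrations used. If only the monomer lacks a plateau, the real advantage is probably at least that large.

Choose the larger probe if the ratio clears four by more than its uncertainty, and add replicates if it is borderline. Don't assume that its mass guarantees a pass, because chelates on flexible linkers move independently.

The case for this sort of association is indirect and limited to a few peptides, so either, both or neither of yours might show it. Your curves will tell you. Also, this answers the budget rule only in buffer. Contrast in an artery will depend on bound relaxivity, affinity, clearance, temperature and your scanner's field.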